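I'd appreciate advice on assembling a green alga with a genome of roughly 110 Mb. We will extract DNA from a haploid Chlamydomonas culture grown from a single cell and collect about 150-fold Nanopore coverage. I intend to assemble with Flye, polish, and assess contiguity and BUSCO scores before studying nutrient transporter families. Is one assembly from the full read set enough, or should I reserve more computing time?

One assembly is enough. Extra rounds become worth considering when the two haplotypes of a diploid form separate contigs and a purge_dups pass fails to clear them. Experience with deeply sequenced tunicates shows that excluding the reads behind those contigs and rebuilding, several times over, eliminates the flagged copies and typically improves contiguity early on.

Your culture is haploid and descends from one cell, so it has no pair of haplotypes to separate. Similar sequences in your assembly are probably real repeats or paralogs. Removing their reads would cost computing time and could take away the very transporter copies you want to study.

Give Flye the full read set and polish as planned. Do your normal contamination screen, then record assembly size, contig N50, and BUSCO completeness and duplication. A few duplicated BUSCO genes are no reason to start discarding data in this sample. Keep those copies, annotate the assembly, and go on to the transporter families.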